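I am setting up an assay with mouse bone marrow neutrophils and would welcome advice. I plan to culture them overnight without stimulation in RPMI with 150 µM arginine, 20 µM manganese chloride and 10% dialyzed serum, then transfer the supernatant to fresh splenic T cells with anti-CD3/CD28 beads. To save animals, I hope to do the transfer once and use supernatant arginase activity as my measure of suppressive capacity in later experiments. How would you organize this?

Your overnight harvest is close to a time when human neutrophil supernatant stimulates T cells. In this medium, human 24-hour supernatant boosts fresh, bead-activated T cells even though it contains substantial arginase activity. It turns suppressive at 48 to 72 hours as arginine is depleted. Mouse marrow cells may behave differently, so you need to establish their direction yourself.

Starting at 2.5 million neutrophils/ml, collect supernatant at 30 minutes, your overnight time, and 24, 48 and 72 hours. Small wells will spare animals. Prepare each with and without 1 mM nor-NOHA from the outset to block arginase. Measure splenic T cell proliferation against identically incubated cell-free medium, and include medium with inhibitor alone because the drug carries over.

If suppression appears, test whether 500 to 1,000 µM arginine, supplied from the start of conditioning, prevents it. If inhibited supernatant lifts proliferation above its control, there is stimulation that an enzyme assay would miss.

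Choose your harvest time from these results, and keep proliferation as the readout in the later experiments.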